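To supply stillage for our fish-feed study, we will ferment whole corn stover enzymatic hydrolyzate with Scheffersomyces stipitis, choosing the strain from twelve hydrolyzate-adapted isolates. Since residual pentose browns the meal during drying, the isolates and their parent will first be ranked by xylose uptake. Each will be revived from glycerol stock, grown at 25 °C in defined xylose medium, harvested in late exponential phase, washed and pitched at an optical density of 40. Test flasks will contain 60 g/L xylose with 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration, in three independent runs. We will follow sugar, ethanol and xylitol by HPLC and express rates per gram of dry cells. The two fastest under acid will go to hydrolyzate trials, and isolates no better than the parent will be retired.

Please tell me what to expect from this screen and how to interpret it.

The screen should give a reproducible ranking, with uptake probably slowing as acetic acid rises and the isolates separating best at the middle doses. Matched pH makes acid exposure comparable. Oxygen will be scarce at an optical density of 40, but equal pitching and aeration keep that reasonably fair, and the xylitol measurements will expose strains that consume xylose without fermenting it well.

My concern is that these cells arrive with their xylose enzymes fully induced and never meet glucose. In whole stover hydrolyzate they will consume glucose first, which represses xylose use, and must then make those enzymes amid accumulated ethanol and acetic acid, with little oxygen. S. stipitis can lag or stall at that switch, leaving exactly the pentose that browns the meal. An isolate whose adaptation lies in making the switch well could look no better than its parent here and be retired, while the two winners could stall in hydrolyzate. I cannot tell whether these twelve differ in that respect, but their history makes it plausible.

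The absence of furans and phenolics matters less, because the hydrolyzate trials will test the finalists against them and a dense inoculum can detoxify furans fairly quickly. Heavy pitching does not remove the need to switch sugars.

I would keep the acid series and add one condition for all thirteen strains, containing glucose, xylose and acetic acid at the hydrolyzate's concentrations and pH, sampled well past glucose exhaustion. Choose the two finalists by the xylose remaining in those flasks at the intended harvest time, and retire only isolates that fail to beat the parent there as well. The xylose-only rates should be read as the acid tolerance of already induced cells, useful for breaking ties.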